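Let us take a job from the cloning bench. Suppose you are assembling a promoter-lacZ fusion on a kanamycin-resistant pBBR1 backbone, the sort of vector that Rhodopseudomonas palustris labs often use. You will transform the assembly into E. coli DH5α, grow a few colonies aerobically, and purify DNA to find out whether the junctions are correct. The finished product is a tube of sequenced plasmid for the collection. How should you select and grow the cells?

You may recall that this combination of backbone, cargo and drug causes trouble. When R. palustris CGA009 grows aerobically under kanamycin, pBBR1-lacZ falls below one copy per chromosome, although the culture still grows. In that organism we default to a gentamicin marker and 300 µg/mL gentamicin sulfate.

Now look at which cells are in our tubes. They are E. coli. Kanamycin selects this host readily, and we will inspect the plasmid itself before anyone uses it. We are not inferring promoter strength from a culture's signal, either. So the ordinary procedure is the right one.

First, transform competent DH5α with the assembly and let the cells recover for about an hour at 37 °C in medium without antibiotic. That gives them time to express resistance.

Second, spread them on LB agar with 30 µg/mL kanamycin. Plate untransformed cells as well, to confirm that the selection works, and incubate both overnight.

Third, pick several well-separated colonies. Grow each overnight, with shaking, in a few millilitres of LB with the same kanamycin concentration.

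Fourth, save a little of each culture and miniprep the rest. Digest the DNA with enzymes that distinguish the intended product from the empty backbone, and compare the bands with your map.

Fifth, sequence a candidate across the insert and both junctions, or sequence the whole plasmid. Freeze a glycerol stock of the correct clone, and label the DNA with its origin, cargo and marker.

Someone who later wants to measure this fusion in CGA009 should give it a gentamicin marker, because good behaviour in E. coli says nothing about maintenance there. Our job needs neither a marker swap nor a copy-number assay. Pour the kanamycin plates and get on with the cloning.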